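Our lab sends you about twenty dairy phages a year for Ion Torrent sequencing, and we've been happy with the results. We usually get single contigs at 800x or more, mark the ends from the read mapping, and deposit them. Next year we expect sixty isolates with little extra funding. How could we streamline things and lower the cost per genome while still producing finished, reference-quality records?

Your biggest saving is to multiplex more heavily. About 100x is usually plenty, so sixty phages need fewer total reads than your twenty do now.

1. Batch the isolates into two or three barcoded runs, aiming for 100 to 150x each. That is about 4 to 6 Mb for a 40 kb genome. First downsample a few old datasets to confirm that you recover the same sequences and ends.

2. Screen out duplicates by restriction profile and host range, because library preparation will become your main cost.

3. Treat lysates with DNase and RNase before extraction, and quantify by fluorometry to keep pools even.

4. Keep ligation-based libraries, which preserve end signals better than tagmentation, and trial half-volume reactions on a few samples.

5. Script the assembly, end calling and annotation, for example with SPAdes in Ion Torrent mode, PhageTerm and Pharokka.

6. Reserve some money for Sanger checks of ambiguous ends and apparent frameshifts, since homopolymer errors persist at any depth. For phages with direct terminal repeats, confirm both ends by run-off sequencing of virion DNA. Ion Torrent libraries may underrepresent terminal DNA, so even a sharp read-start peak can lie roughly 75 bp inside the true end. If you can only afford one per group, compare the rest with it and mark their ends as approximate.

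Many dairy phages have 3' cohesive overhangs that end repair removes, so read mapping alone can miss those bases. For at least one member of each group, ligate the DNA, then amplify and sequence across the cos junction. Keep leftover libraries so that any weak sample can be topped up on the next run.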